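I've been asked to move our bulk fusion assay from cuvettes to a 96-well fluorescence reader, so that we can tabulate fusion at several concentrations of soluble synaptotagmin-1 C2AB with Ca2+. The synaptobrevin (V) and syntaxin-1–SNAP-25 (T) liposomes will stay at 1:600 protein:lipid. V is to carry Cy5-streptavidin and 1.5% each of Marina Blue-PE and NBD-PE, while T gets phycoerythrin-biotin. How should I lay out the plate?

I should give half the reaction wells to our normal labeling and half to liposomes with the probes reversed, reading lipid and content mixing in all of them. With C2AB and Ca2+, reversal cuts the lipid signal sharply and lowers the content signal too. A plate holds the same bulk reaction as a cuvette, so filling it with one labeled pair would just give me a precise number that depends on placement. Placement makes little difference with Munc18-1, Munc13-1, NSF, αSNAP and Ca2+ combined, but I won't be using that mixture.

First, I'll make four batches. Alongside the normal pair, I need T carrying both lipid dyes and Cy5-streptavidin, and V carrying phycoerythrin-biotin. Size, protein content and probe loading must match between orientations.

Second, each reaction well gets V and T at 0.25 mM lipid each, plus 5 µM unlabeled streptavidin to block signal from leaked contents. Every C2AB concentration will appear in both orientations on the same plate. I need the content channel throughout, since lipid mixing cannot establish fusion by itself.

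Third, I'll reserve wells for V and T standards running from 1.5% of each dye down to 0.5%. Their FRET curves should be comparable, which would exclude unequal FRET efficiency as the source of a gap. For scale, one full round of fusion at 1.5% gives only about a fifth of the detergent signal.

Could I save wells by dropping Cy5-streptavidin from 8 µM to match 4 µM phycoerythrin-biotin? That might shrink the content gap, but the benefit hasn't been measured properly, and I'd still expect some of it alongside a large lipid gap. Both halves stay, even though they can't tell me which is correct.

Finally, I'll judge each concentration separately. Agreement of both signals within batch variability, with content mixing confirming fusion, permits one calibrated orientation there. Any gap that recurs with new liposomes goes into the table as both sets of values, with neither headed "extent of fusion."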